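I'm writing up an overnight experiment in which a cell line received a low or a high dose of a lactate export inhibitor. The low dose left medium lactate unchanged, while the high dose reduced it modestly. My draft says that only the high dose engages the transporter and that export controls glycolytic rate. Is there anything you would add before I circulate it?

Both claims could be wrong. Lactate build-up may conceal real inhibition at the low dose, while slight intracellular acidification, from drug or medium, may explain the high one. Track intracellular pH and 16-hour output slopes at both. Measure permeability by withdrawing a lactate load: multiply buffering capacity by the initial alkalinisation rate, then divide by [H⁺]in[lactate]in. Argue for export control if flux falls proportionally with permeability at unchanged pH. Verify this locally, since labs differ: compensation occurs in pancreatic lines, breast and osteosarcoma decreases can persist, and lactate alone slows mouse T-cell glycolysis.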